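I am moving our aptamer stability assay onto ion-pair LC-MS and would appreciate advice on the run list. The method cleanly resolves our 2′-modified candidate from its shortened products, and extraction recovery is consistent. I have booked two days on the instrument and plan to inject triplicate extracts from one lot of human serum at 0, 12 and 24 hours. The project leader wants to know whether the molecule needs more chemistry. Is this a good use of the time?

Run a clinically validated aptamer beside your candidate in each of at least three independent human sera, none heat-inactivated. Pegaptanib's oligonucleotide, matched for PEG status, is suitable. Changing serum can shift a half-life beyond tenfold, which triplicates of one lot will never reveal. Add samples at 5, 15 and 30 minutes and through the early hours, since both parent peaks could vanish before hour 12. Calculate the candidate-to-reference half-life ratio for every lot. More chemistry is warranted if that ratio is repeatedly below one in the most aggressive lot, or if survival in ordinary lots falls short of your needs.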